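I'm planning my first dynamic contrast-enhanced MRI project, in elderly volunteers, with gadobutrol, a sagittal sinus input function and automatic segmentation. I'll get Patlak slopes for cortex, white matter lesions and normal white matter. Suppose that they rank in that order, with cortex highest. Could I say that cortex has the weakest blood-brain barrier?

Best answer: You'd be ranking materials that pack different amounts of exchange area into the same space. With identical walls, whichever packs in most will collect most.

Your slope is about equal to permeability multiplied by vessel surface, and grey matter has more surface than white. Cortex could come first with a perfectly sound barrier, while sparse vessels could make lesions look less damaged than they are.

What you could claim is a ranking of leakage per tissue volume. Report the intercept, plasma volume (vp), beside each slope, and see which way it goes in your lesions, as published results are mixed. Then run a repeated-measures model with and without vp, and show both sets of contrasts with confidence intervals. Don't treat the adjusted ranking as true permeability. Lesion vessels can be fewer and wider, holding extra plasma for their surface, so they may be leakier even if their excess disappears on adjustment.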